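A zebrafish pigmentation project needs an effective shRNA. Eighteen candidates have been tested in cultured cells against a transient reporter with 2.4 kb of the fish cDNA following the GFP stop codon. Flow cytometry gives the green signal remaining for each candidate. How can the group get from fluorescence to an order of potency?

Remaining fluorescence reflects both how well a hairpin cuts and how fully cutting silences GFP. Ranking assumes that the reporter treats all sites equally. Yet long inserts can understate knockdown, especially far from GFP, possibly through folding or continued translation. Potency is therefore mixed with position.

It follows that both length and distance should shrink. Clone separate 400–650 bp fragments directly behind GFP's stop codon, and score each hairpin on its own fragment against that fragment's empty-vector control. Support for this is narrow, so verify winners on the native fish transcript.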